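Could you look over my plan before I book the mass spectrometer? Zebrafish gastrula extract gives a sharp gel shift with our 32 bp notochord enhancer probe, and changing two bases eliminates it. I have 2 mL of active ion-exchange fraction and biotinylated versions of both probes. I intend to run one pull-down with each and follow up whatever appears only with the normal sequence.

That filter could discard your answer, since some real factor sticks to mutant beads. Nonspecific binders may also leave you too many candidates. I would cross the beads.

Bring the fraction to gel-shift salt, add titrated poly(dI-dC), and prepare two portions of each bead type with equal DNA loading. Allow about an hour in the cold per round.

| Sample | First beads | Fresh beads for the supernatant |
|---|---|---|
| Experimental, 1 mL | Mutant | Wild-type |
| Control, 1 mL | Wild-type | Mutant |

Both samples lose sticky proteins in round one, and the control also loses most of its factor. This design has had little testing, so assay those supernatants. The shift should survive mutant beads and largely disappear after wild-type beads. Stop if mutant beads or the incubations themselves cost you much activity.

Wash the second beads identically, elute in salt steps up to 1 M KCl, and submit the active wild-type fraction with its matching control. Background will remain, so rank by spectra and distinct peptides, then test the leaders singly and together.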